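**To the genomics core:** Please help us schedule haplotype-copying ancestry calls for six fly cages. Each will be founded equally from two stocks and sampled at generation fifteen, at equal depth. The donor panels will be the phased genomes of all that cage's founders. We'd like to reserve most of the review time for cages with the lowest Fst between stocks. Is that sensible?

**Reply:** This schedule treats divergence as a forecast of accuracy. Such forecasts can fail when lost ancestors are represented by other populations, as in human studies, probably because those populations may be equally akin to both sides. That requires a gap between sources and donors, and you have none. Your donors are the founders themselves, so the differences between the sources are all there for the model to copy.

Go ahead as proposed. We'll calculate Fst from the founders, run the most divergent cages first, and keep the longer review slots for the most similar pairs.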